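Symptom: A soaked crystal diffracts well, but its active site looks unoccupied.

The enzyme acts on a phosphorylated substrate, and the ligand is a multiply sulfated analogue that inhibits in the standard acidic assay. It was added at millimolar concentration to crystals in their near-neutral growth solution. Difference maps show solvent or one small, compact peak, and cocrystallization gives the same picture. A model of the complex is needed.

Likely cause: Inhibition was established at one pH and the soak was done at another. For such a charged ligand, a gap of two to three units can cost two orders of magnitude in potency. Cocrystallization in the same liquor shares that handicap, and binding of the true substrate there does not exclude it.

Check: Run inhibition curves at one substrate concentration, spanning the growth pH and continuing well past the activity optimum. For a competitive ligand, convert with Ki = IC50/(1 + [S]/Km), using each pH's own Km. How commonly this cause applies is uncertain, and tight binding throughout would point toward competing ions or lattice contacts.

Remedy: Prepare a new stabilizing solution at the pH of strongest inhibition compatible with the crystals. Buffer it at several hundred millimolar so that additions cannot shift it, and dissolve nearly as much ligand as it will hold. Try a 10–25 minute soak. Match the cryoprotectant in pH, buffer and ligand. If crystals crack, approach the target through intermediate drops.

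Confirmation: Require omit density for the complete analogue. An isolated tetrahedron suggests a free anion.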